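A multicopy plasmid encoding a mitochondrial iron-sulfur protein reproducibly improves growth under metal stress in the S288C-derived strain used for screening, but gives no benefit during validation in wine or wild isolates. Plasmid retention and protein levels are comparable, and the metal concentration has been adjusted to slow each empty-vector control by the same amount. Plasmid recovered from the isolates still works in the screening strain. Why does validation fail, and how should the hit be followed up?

Most likely, the plasmid compensates for a weakness specific to S288C. That lineage carries a defective HAP1 and variants of MIP1, SAL1, CAT5 and MKT1 that compromise mitochondrial function or genome stability. I'd suspect HAP1 first: a functional copy can mask copper protection by extra mitochondrial ferredoxin, though that may not extend to your protein and metal. The isolates may have spare capacity, or the metal may limit something else, since equal inhibition need not mean the same target. Your controls already argue against plasmid, expression and dose problems.

I'd follow up in this order:

1. Compare vector and plasmid across a metal dose range in S288C with and without functional HAP1, an isolate and their hybrid, matching ploidy. Loss of benefit in the hybrid suggests a recessive S288C defect.
2. Alongside that, score petite frequency and aconitase activity with and without metal. Damage and rescue confined to S288C would support a mitochondrial weakness.
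3. Partially deplete the protein in an isolate, and test a dose that barely inhibits the parent. Increased metal sensitivity would suggest that it matters there but is normally in sufficient supply.
4. If HAP1 makes no difference, test existing S288C derivatives with the mitochondrial stability alleles repaired. If any repair removes the benefit, confirm by putting the S288C allele into an isolate.
5. If the candidates fail, compare detoxification loci, such as CUP1 copy number for copper, then map by bulk segregant sequencing if the hit merits it.

Report the protection as background dependent, but keep the protein as a candidate target and test whether the metal damages its cluster. If you want tolerance in wine strains, rescreen directly in one.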